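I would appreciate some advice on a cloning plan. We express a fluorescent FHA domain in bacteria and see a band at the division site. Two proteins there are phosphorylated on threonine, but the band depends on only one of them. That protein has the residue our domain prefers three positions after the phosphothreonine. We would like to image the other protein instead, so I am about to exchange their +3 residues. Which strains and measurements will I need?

The band reflects binding to a whole protein, so it can depend on surfaces beyond the phosphopeptide and on how much accessible phosphothreonine that protein supplies. Your exchange may therefore neither release the first protein nor capture the second.

1. Make each threonine-to-alanine mutant as a baseline, checking morphology in your imaging medium.
2. Use the exchange as a diagnostic, confirming that both proteins stay phosphorylated.
3. Image FHA domains with different peptide preferences. If all follow the first protein, suspect phosphosite availability.
4. Most importantly, model your domain with each complete phosphoprotein and find contacts unique to the real target.
5. Mutate those contacts in the target, the sensor, and both. Weaker recruitment from either side supports the contact, provided phosphorylation and sensor levels hold and no aggregates appear.

You could then screen other domains, or transfer the contact surface with the motif, in cells lacking the original phosphosite. Both routes are unproven, so accept a new band only if it requires the kinase and the second protein's threonine.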